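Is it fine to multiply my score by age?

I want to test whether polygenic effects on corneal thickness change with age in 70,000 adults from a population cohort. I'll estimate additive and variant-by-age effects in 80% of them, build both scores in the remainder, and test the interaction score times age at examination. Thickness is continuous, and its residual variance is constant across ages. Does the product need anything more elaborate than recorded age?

Recorded age is what belongs there. I would check two sources of false positives before saying so, and your description deals with both.

The first arises when the exposure is a heritable trait and the outcome strongly modifies the genetic effects on it. The measured exposure then brings the outcome into the product, which duly correlates with that outcome. Corneal thickness cannot change how long ago somebody was born.

The second arises when a continuous outcome's residual variance depends heavily on the exposure. Yours is the same at every age.

With a heritable exposure such as BMI, either concern would be a reason to multiply by the exposure's additive polygenic score. Neither applies here, and you have no reason to rerun the scans with age as the outcome.

Compute the additive score, S_add, and the interaction score, S_int, in your held-out 20%. Fit thickness ~ S_add + age + S_int + S_int×age + covariates, including sex and ancestry components, and report the S_int×age coefficient with its confidence interval.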